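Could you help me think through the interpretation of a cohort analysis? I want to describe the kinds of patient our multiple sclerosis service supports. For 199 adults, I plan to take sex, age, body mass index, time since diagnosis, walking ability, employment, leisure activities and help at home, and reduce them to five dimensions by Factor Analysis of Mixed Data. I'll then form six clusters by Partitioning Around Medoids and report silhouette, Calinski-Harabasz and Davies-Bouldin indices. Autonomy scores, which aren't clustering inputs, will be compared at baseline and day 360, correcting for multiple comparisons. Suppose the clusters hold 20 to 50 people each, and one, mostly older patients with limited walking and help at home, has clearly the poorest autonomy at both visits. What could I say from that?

Let's imagine that the description later proves wrong even though all three indices looked respectable. Which step could they have missed? They measure compactness and separation in these 199 people, so they cannot tell us whether another sample would divide the same way. Partitioning Around Medoids returns six groups whenever we ask for six, even from a continuum.

With 20 to 50 people per cluster, some boundaries probably would move on resampling. But to overturn our main observation, the older patients with limited walking and home help would have to scatter among the more independent ones. That is unlikely, because age, disability, employment and need for help tend to travel together in multiple sclerosis and should shape a leading dimension. The middle clusters may swap members while that end remains recognisable. Bootstrapping the whole procedure would show which boundaries are firm, although describing this service doesn't require six natural types.

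We might also ask whether the autonomy result is built in. The scores weren't inputs, so the comparison is legitimate, but walking and help at home overlap with what autonomy means. That overlap probably explains much of the gap. It would undermine a claim to have discovered an independent predictor, but it leaves the description true.

So we can say that the service supports a recognisable group of mostly older patients with limited walking and help at home, whose autonomy was the poorest at baseline and remained so about a year later. That supports the profile's clinical relevance and makes the group a reasonable focus for planning support. We should report its size, the score differences and the numbers assessed at day 360, presenting the six clusters as a useful summary of this cohort. Being lowest twice does not itself show faster decline, a cause, or a distinct disease subtype.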